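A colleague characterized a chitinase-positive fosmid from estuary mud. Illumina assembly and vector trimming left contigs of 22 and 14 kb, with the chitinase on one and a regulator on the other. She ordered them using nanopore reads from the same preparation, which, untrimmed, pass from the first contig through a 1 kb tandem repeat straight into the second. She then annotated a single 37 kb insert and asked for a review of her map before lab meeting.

Her single-insert map is justified. Unjoined fosmid contigs can represent two unrelated fragments separated by duplicate backbones, which short-read assembly and trimming obscure even when the total length looks normal. That explanation requires vector between the contigs at both connections. Her nanopore reads cross from one into the other with only the repeat between them, which also explains why the Illumina assembly broke there. She can present the chitinase and regulator on the same insert and assign taxonomy in the usual way, without further tests of backbone number.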